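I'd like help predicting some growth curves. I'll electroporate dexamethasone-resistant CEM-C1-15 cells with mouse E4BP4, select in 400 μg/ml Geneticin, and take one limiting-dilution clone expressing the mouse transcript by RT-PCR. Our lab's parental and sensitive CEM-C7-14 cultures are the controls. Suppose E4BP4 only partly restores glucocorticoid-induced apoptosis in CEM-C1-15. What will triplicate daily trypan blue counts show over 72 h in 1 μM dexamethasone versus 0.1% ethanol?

Trypan blue counting is suited to suspensions of single animal cells. It relies on representative sampling, on healthy membranes excluding the dye, and on dead cells becoming permeable and remaining in the sample. CEM lymphoblasts meet these conditions well. They need no trypsinisation, dead cells are not discarded with the medium, and no phagocytes clear them. Early apoptotic cells do exclude the dye, so the counts lag behind commitment to death. That lag would have to last days to hide the response, whereas it is usually a matter of hours, and sensitive CEM cells die substantially between 48 and 72 h.

Using one selected clone also assumes that it represents its parent. A clone could differ in glucocorticoid sensitivity independently of E4BP4, and RT-PCR does not establish how much protein it makes. This would limit a later causal claim, which would need further clones and vector controls. It does not overturn a prediction in which partial restoration is the premise, and comparing each line with its own ethanol culture largely accounts for differences in basal growth.

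In 0.1% ethanol, all three lines should grow approximately exponentially, doubling roughly daily if seeded low enough to avoid saturation. In dexamethasone, parental CEM-C1-15 should stay close to its ethanol curve. CEM-C7-14 should show little change at 24 h, followed by falling viable counts and many blue cells at 48 to 72 h. The E4BP4 clone should also look nearly unaffected at 24 h, then fall progressively below its ethanol curve, ending between the parental and sensitive lines as a percentage of vehicle, with an intermediate dead fraction. Its absolute viable count may rise slowly, plateau or dip, because surviving cells can keep dividing while others die.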